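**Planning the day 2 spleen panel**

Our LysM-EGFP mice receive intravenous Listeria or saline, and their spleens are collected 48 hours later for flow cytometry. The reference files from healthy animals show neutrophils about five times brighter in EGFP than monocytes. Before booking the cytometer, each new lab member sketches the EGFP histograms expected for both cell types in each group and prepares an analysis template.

1. Sketch separate peaks for saline and largely overlapping peaks for infection. In established splenic listeriosis, neutrophils and inflammatory monocytes carry similar amounts of EGFP, so expect the fivefold ratio to fall toward one. The reporter follows lysozyme promoter activity, which can change with activation and maturity, and a healthy threshold would misclassify cells.
2. Acquire both groups at identical settings. Evidence on the timing and extent of convergence is limited, so measure it at your dose.
3. Gate CD11b-positive cells into neutrophils (Ly6G-positive, Ly6C-intermediate) and monocytes (Ly6G-negative, Ly6C-high). Gating on EGFP would manufacture the separation you are testing.
4. Overlay the EGFP histograms and divide the neutrophil median by the monocyte median for each mouse. If saline controls separate and the antibodies still resolve infected cells, merged peaks are probably biological.
5. Compare each population with its saline baseline. Brighter monocytes would inflate a neutrophil count based on EGFP, whereas dimmer neutrophils would reduce it.
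6. Where overlap is substantial, call cells identified only by EGFP myelomonocytic, because brightness supports nothing more specific.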